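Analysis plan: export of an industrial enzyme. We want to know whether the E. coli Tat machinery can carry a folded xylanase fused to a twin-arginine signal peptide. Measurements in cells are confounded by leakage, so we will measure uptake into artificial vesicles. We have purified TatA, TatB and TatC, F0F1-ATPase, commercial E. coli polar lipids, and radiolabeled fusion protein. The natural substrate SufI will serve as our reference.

We will first obtain MPIase purified from E. coli. This membrane glycolipid appears to recruit precursors before TatC checks their signal. Our listed components alone would give essentially no transport, and we could wrongly blame the xylanase.

1. Sonicate 13 mg of lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Solubilize in 5% octyl glucoside for 15 minutes on ice.
2. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
3. Add 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA. Mix for at least three hours at 4°C, remove the beads, and pellet at 170,000 × g for one hour.
4. Prepare donor liposomes containing MPIase and dioleoylglycerol, each at 25% of phospholipid. Dioleoylglycerol stabilizes the proton motive force and blocks spontaneous insertion, but cannot replace MPIase.
5. Mix proteoliposomes and donors 4:1 by phospholipid, giving 5% of each additive. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores.
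6. Incubate with precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C.
7. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, precipitate with trichloroacetic acid, and quantify on a gel.

The endpoint is protected substrate divided by input, corrected for loading. Precursor-sized protein counts, because the signal may remain uncleaved.

Vesicles fused with dioleoylglycerol-only donors provide the baseline. Protection must also collapse without TatABC, without F0F1, with a protonophore, with detergent during digestion, and with a twin-lysine signal. That mutant still binds these membranes, so we will not score cosedimentation.

We expect low activity. The evidence covers two substrates in one laboratory, and the dose is not a proven optimum, so we will confirm SufI transport before interpreting any xylanase failure.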